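**Baselines for conditional cell lines**

When is a control unsafe to call zero? In RNA splicing reporters, short test sequences are compared with a supposedly neutral insert. That insert can contain an overlooked motif that suppresses a splice site, so real suppressors look inactive beside it.

In weathering experiments, new minerals are estimated by subtracting what can be extracted from fresh crushed rock. Crushing probably makes that rock unusually reactive, and the estimate can even turn negative. In both cases, the prepared control can already carry the very signal being sought.

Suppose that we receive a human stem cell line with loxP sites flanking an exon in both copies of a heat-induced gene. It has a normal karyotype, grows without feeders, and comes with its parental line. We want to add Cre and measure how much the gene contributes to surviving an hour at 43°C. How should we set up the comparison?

The convenient baseline, edited cells without Cre, has also been through a preparation. Like the neutral insert, its added DNA might interfere with splicing. The controls would then be heat-sensitive already, and we would underrate the gene. Unlike the rock's reactivity, an inherited defect won't wash out with time.

Most floxed alleles work, and this one may too. But the mouse Atf4 allele MGI:4360510 has been found to be null without Cre, because its cassette disrupts the first splice donor. Qualify the line first.

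1. Sequence every insertion junction and inspect the splice sites, including those of noncoding exons.
2. Heat the parental and Cre-free edited cells together, and confirm the response with an independent marker.
3. Blot for the protein, subtract background, normalise for loading, and divide the edited signal by the parental signal.
4. Near one, compare edited cells with and without Cre, confirming protein loss. At intermediate values, include parental cells throughout. Near zero, obtain another allele.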